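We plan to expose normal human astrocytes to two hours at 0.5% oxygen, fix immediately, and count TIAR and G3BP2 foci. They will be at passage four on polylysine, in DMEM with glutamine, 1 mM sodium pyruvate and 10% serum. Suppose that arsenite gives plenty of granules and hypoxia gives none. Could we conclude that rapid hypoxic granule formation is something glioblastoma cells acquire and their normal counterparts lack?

You would be attributing to the cells a result that belongs to cells and medium together. When a culture is challenged in its everyday feed, a supplement may restrain a response that the cells are perfectly able to mount. Inability and suppression then look identical under the microscope.

Your feed includes pyruvate, in which even glioblastoma cells can fail to form hypoxic granules. Without it, most can form them within an hour or two. Scavenging of oxidants might explain this, but the mechanism is unsettled, and the evidence is too narrow to say that astrocytes behave alike. Still, you could be reporting a difference between tumour and normal tissue that is really a difference between bottles. Arsenite doesn't rescue the inference, because it is a different stress and says nothing about whether this medium permits a response to low oxygen.

To make a negative meaningful, rinse the astrocytes into pyruvate-free, high-glucose DMEM with glutamine about an hour before exposure, retaining the serum. Alongside, run your growth medium and the new medium with 1 mM pyruvate put back, with normoxic partners for all three. Include glioblastoma cells handled the same way. Granules that appear on withdrawal and vanish on add-back would implicate pyruvate. Claim a difference between the cell types only if the astrocytes stay negative in pyruvate-free medium while the tumour cells beside them respond.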